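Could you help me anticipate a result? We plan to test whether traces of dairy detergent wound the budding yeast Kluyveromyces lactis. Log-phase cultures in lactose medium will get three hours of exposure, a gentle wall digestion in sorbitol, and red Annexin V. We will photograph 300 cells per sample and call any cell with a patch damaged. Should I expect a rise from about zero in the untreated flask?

Your definition of damage rests on a single label, carried into an organism where you haven't surveyed what else it marks. Labels often seem exclusive only because nobody has looked widely. Two genes used to target brain microglia for removal in mice, for example, are also active in certain lung macrophages, which get removed too.

For you, the unintended target may be old division sites. Untreated Saccharomyces cerevisiae exposes phosphatidylserine, the lipid Annexin V binds, at its bud scars. I can only suspect the same of K. lactis, but if so, your baseline could reach tens of percent, with healthy mothers reported as injured.

Follow 20 minutes of Annexin V with Calcofluor white, and image both through the whole cell. See first whether untreated patches sit on chitin rings. If they do, count only cells with a patch outside those scars. Keep patches on chitin spots, which mark wounds in S. cerevisiae. Should you cross-check by DAPI uptake, test undigested cells, treated and untreated, with and without 20 mM EGTA, because calcium-dependent repair may otherwise shut the dye out.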